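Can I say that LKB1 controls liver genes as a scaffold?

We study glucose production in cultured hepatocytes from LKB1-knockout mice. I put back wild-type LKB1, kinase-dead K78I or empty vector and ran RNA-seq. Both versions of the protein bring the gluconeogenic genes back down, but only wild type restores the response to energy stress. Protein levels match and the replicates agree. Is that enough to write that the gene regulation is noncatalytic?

Your mutant is K78I, which reportedly retains around a tenth of wild-type activity. In tumors it can look null for growth yet bring back anti-PD-1 sensitivity and nearly normal transcription. Its failure in your stress assay therefore does not prove it inactive. Your genes may just need less activity.

Add D194A at the same protein level. It lacks the magnesium-binding aspartate, is inactive, and resembles the knockout transcriptionally in the tumor setting. Residual activity may differ in hepatocytes, so blot every condition for phospho-SIK or phospho-AMPK. Dilute wild-type lysate into knockout lysate to confirm that you could see less than 10% of normal signal.

For genes that wild type clearly changes, calculate (mutant − empty vector)/(wild type − empty vector) on log expression. If K78I scores near one and D194A near zero, low activity probably suffices, provided D194A still localizes and binds its partners normally. If both score near one, you have support for a noncatalytic role. Until then, write that a hypomorphic allele restores repression, consistent with different activity thresholds.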